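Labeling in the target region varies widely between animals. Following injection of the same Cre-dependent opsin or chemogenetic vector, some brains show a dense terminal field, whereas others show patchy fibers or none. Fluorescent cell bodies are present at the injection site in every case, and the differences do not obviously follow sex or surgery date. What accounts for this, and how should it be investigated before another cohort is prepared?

Most likely, the injections hit different numbers of the neurons that project to your target. Fluorescent somata confirm expression, but a 200 µm miss can label a neighboring population.

Check existing tissue in this order:

- Map and count somata against an atlas. If terminal density follows placement or spread, adjust coordinates or volume.
- Immunostain the tag in strong and weak brains together, and image identically. If fibers appear, stain routinely and allow four to six weeks for expression.
- Recheck genotypes, Cre parentage and vector aliquots. Sparse somata can reflect leak in Cre-negative animals or lost titer.

Before the next cohort, inject retrobeads or CTB into the target in three animals, then pilot coordinates centered on the labeled cells. If well-placed injections of a fusion such as hM4Di-mCherry still give few fibers, co-express unfused GFP to check, since axons may carry too little receptor to detect even after staining. If variability persists, consider retrograde Flp with a Cre- and Flp-dependent vector.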